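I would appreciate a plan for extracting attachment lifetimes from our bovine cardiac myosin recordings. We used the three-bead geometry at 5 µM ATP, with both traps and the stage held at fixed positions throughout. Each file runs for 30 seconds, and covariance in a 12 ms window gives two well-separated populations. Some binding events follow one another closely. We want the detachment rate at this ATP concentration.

Ordinary covariance detection suits these data. Attachments can get split when isometric feedback is running, because covariance may then rise briefly while myosin remains bound. In that setting, one rejoins events across gaps shorter than two windows if force stays off baseline. Your traps and stage were stationary, so no feedback was acting. Treat your closely spaced events as separate bindings, since joining them would inflate lifetimes.

For each file, fit the covariance histogram with two Gaussians. Accept an event when the signal moves from the unbound mean down to the bound mean and back again. Set its start and finish using the threshold that minimizes overlap between the populations.

Your dead time is twice the window, or 24 ms, so discard anything briefer. For a single exponential, calculate the rate as k = 1/(mean retained duration − 0.024 s), with durations in seconds. The subtraction accounts for the short events you cannot see.

Finally, view the detected events over the bead traces, and check that the survival curve is roughly straight on a logarithmic vertical axis before quoting one rate.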